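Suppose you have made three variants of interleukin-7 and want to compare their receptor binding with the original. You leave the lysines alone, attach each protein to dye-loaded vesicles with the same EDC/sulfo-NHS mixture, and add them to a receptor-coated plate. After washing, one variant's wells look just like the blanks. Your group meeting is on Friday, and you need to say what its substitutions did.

Can you say they destroyed binding? Not yet. Proteins with the very same lysines can behave differently in this chemistry, and a functional one can lose its entire signal. Poor loading or a buried binding face is the likely explanation, though neither is proven. So make them all attach at one place. Engineer a matching Avi-tag far from the receptor site, biotinylate with BirA, remove unreacted biotin, and put equimolar amounts on streptavidin liposomes from one preparation. On Friday, say that the conjugate gave no signal and the protein's activity remains unsettled.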